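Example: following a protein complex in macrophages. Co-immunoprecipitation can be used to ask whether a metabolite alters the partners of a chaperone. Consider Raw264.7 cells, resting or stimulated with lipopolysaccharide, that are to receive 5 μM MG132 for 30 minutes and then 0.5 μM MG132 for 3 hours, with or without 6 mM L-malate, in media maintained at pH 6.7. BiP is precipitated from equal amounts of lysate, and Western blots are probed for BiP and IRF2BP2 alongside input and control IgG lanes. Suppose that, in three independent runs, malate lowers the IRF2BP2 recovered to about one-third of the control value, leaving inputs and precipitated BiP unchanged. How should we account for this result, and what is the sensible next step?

The detail to notice is MG132, since proteasome inhibition can itself stress cells and increase the load on chaperones. To explain the result, however, it would have to affect the malate and control cultures differently. Both receive the same short treatment at the same pH, and their BiP and IRF2BP2 inputs are equal. The inhibitor is useful here because it limits degradation of IRF2BP2, which could otherwise be confused with a change in binding.

With equal BiP precipitated, and assuming clean IgG lanes, the reproducible fall means that malate reduces the association of IRF2BP2 with BiP by about two-thirds under these conditions. Neither loss of protein nor poorer capture of BiP accounts for it.

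The sensible next step is to ask whether malate acts directly. Mix purified BiP and IRF2BP2 at pH 6.7, titrate in neutralised L-malate, and measure binding by pull-down or surface plasmon resonance, with D-malate or succinate for comparison. Selective, dose-dependent inhibition would support direct disruption, whereas no effect would point towards another cellular partner or a metabolic intermediate.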